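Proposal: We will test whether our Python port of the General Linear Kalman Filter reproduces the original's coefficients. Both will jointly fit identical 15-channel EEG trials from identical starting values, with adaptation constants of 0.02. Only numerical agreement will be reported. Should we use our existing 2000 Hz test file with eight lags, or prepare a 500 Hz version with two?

Review: Different initialisation commonly spoils such comparisons, but your starting values match. More striking is the pairing of rapid adaptation with a large parameter set, which lets noise pass for structure. In a joint fit at 2000 Hz, it can generate enough false connections to conceal the true driver.

For that to mislead, though, someone must read the coefficients as physiology, and you will report only whether two programs agree. The filter is deterministic, so a faithful port will reproduce the original's overfitting along with everything else, to within rounding. A more believable network would not change that verdict. Use the existing 2000 Hz file with the stated settings, and compare the coefficients directly.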